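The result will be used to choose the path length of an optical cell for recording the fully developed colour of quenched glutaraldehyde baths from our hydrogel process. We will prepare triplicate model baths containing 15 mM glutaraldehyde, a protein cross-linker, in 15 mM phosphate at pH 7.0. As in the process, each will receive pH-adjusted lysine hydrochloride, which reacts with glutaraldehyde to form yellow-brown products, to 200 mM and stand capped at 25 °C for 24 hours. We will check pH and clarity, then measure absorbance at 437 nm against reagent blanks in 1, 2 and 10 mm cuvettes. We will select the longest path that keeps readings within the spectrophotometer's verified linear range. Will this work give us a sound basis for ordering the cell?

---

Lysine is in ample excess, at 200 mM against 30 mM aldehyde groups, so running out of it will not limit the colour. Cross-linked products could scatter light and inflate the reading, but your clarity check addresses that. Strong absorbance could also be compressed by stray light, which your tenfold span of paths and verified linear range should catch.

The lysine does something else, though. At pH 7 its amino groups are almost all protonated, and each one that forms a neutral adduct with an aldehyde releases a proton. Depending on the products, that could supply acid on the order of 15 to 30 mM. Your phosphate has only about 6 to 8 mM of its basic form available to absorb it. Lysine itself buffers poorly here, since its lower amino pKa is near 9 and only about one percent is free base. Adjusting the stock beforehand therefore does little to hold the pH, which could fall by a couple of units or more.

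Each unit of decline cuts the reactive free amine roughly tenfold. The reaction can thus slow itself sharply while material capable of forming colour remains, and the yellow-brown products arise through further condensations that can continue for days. Would a slower reaction lead you to the wrong cell, then? It could if you were using an early reading to predict a later one, or if the model were buffered differently from the baths it represents. But your process also uses 200 mM lysine hydrochloride and a capped stand of 24 hours at 25 °C. Whatever slows the browning under those conditions should act in both, and its effect will already be included in your measurement. The finished colour you need to record is the one present at the end of that stand, so neither the speed of getting there nor any change days afterwards bears on the path length. Your pH reading will document the drift, and the triplicates will show how much the final absorbance varies.

Yes, I am confident this gives you a sound basis for the order. Prepare the baths as planned, read them at 24 hours, and choose the longest path that keeps all three within the verified linear range.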